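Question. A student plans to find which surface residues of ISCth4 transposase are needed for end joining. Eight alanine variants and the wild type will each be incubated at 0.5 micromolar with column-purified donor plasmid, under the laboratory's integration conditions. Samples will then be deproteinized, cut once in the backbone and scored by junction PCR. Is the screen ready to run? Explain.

Model answer. The screen assumes that conditions suited to one step of a reaction suit another. Different steps can demand different things of a substrate, so a fully active enzyme can appear inactive.

Here the donor is supercoiled while the protein is present. ISCth4 favours supercoiled targets for integration, but gives detectable Figure-eight junctions on linearized donor and not on supercoiled, perhaps because supercoiling impedes bending. Although the evidence is limited to one construct, even the wild type is likely to score negative, leaving essential and dispensable residues indistinguishable. The later digest cannot reveal junctions that never formed.

The student should move the digest ahead of the incubation, preserving both ends and their flanks, and screen all nine proteins on that linear donor. An equal amount of supercoiled donor with wild type, cut after stopping, serves as a comparison. One-ended linear donor and no-protein reactions should also be included.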